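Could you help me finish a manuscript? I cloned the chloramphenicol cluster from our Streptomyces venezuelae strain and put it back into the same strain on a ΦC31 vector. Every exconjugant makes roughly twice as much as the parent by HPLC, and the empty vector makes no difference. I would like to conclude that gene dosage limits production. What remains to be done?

Build one more strain, with the native cluster deleted and a single copy at the ΦC31 site. Your added cluster has new chromosomal surroundings, and a moved copy can sometimes deliver as much as two. Neither a neat doubling nor agreement among exconjugants excludes that, and the empty vector tests only the backbone and site disruption.

Remove everything your construct carries if you can, since leftover regulators or exporters would end up duplicated. Confirm that chloramphenicol disappears, then introduce the construct. Check both engineered types by Southern blotting and junction sequencing, because secondary insertions can add copies.

Next, ferment several independent clones of each beside the parent and vector control, and compare the distributions. If the moved copy gives only the control titer while two copies give more, your dosage claim is supported. If it equals the two-copy strain, moving the cluster is enough, though precursor supply might cap both. A value in between points to both effects.

Labs see different outcomes, including no benefit from relocation, so let the test in your own strain decide the wording.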